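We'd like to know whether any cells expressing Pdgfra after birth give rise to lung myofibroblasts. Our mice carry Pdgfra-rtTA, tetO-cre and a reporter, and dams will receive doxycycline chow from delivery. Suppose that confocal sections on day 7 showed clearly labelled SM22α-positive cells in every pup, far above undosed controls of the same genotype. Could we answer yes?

Your design could well leave many target cells untouched, rather as a plasmid mixture leaves many cultured cells expressing only some components. Maternal chow reportedly under-labels newborns, probably because milk supplies little drug, which is why pups are injected at birth when the size of a contribution matters.

But missed cells mislead only when a claim rests on how many are labelled, or on their absence. Yours rests on the labelled cells that are there. A low dose can hide descendants, but cannot create them, and your controls account for background recombination. You could answer yes, so keep the chow plan and report that the lineage includes myofibroblasts.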